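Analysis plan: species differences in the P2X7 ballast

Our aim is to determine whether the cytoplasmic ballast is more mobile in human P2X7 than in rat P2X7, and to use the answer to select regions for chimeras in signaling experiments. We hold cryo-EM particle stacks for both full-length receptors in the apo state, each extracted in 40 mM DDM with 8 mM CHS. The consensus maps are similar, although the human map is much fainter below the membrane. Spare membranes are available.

Mobility analysis will wait until the human receptor has been prepared again with 40 mM DDM and 17 mM CHS. Identical buffers seem a fair basis for comparison, but 8 mM CHS satisfies the rat protein while undersupplying the human one. The resulting selective loss of cytoplasmic density could be mistaken for natural motion and misdirect the chimera design.

1. We will confirm by gel that both proteins are intact.
2. We will extract the spare human membranes at the higher CHS level, retaining the existing downstream buffers. The rat sample needs no repeat.
3. Each stack will undergo 3D classification. Among particles with well-defined extracellular and transmembrane domains, we will calculate the fraction that also show the cap, anchor and ballast.
4. If that fraction increases in the new human sample, we will treat the original deficit as preparation-dependent.
5. Ballast motion will be compared, and chimera boundaries chosen, using complete classes from the rat and new human data.

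Because the evidence for 17 mM is qualitative and the optimum is unknown, any remaining weakness will prompt another CHS concentration before we call it intrinsic.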